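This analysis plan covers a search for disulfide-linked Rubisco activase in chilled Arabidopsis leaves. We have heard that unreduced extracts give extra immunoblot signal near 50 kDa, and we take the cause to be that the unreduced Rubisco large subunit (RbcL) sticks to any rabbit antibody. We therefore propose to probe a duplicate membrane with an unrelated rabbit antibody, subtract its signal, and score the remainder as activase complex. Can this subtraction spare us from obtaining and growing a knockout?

The subtraction uses a different primary antibody, and cross-reaction can be particular to one antibody. Nonspecific binding to RbcL is the probable source of the signal, but it need not be equal for both. A matching band on the duplicate would point to background, whereas a blank would settle nothing.

We will therefore drop the subtraction and provisionally score signal coinciding with stained RbcL as background. We will call it a complex only if it is absent from unreduced activase knockout extract, at equal RbcL loading, and is independently shown to contain activase.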